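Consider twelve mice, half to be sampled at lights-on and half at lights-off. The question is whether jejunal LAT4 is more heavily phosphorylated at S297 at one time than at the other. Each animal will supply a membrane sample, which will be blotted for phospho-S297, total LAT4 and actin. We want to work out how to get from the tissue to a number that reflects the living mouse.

Each band reflects the original protein multiplied by the fraction surviving preparation. As survival approaches zero, (phospho-LAT4/actin)/(total LAT4/actin) becomes noise divided by noise.

Survival depends on protease exposure. Scraping, however quick, probably mixes broken cells with digestive enzymes, so removing those enzymes must precede lysis.

Therefore, wash opened intestine three times in calcium- and magnesium-free PBS, rotate for 30 minutes with 2 mM EDTA, and shake villi into fresh PBS, all ice-cold with protease and phosphatase inhibitors. Lyse afterward. Daily phosphorylation differences stay detectable. Since survival remains unquantified, check a pilot blot for fragments.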